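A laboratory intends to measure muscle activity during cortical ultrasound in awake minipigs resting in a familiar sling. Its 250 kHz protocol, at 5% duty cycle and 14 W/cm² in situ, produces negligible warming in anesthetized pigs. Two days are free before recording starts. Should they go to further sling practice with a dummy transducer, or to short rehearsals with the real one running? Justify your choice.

Model answer: The plan changes the subject's state of consciousness while keeping the stimulus fixed. Wherever that is done, earlier uneventful exposures are weak reassurance, since an anesthetized animal has little means of showing discomfort or surprise. Practice without the stimulus leaves the question open.

Sheep illustrate the risk, as most shake their heads or move suddenly at this intensity when awake, although accustomed to their equipment. With the cause unknown, and a different species and restraint, the same can only be suspected of minipigs. If it does occur, struggling would inflate muscle activity and could hide suppression or be mistaken for excitation.

The live rehearsals are the better use of the time, provided that they are used to adjust each pig's dose. Film about ten seconds of sonication. If the pig reacts, decrease the intensity and repeat until it rests quietly. In sheep this commonly leads to a third of the starting level, about 5 W/cm² in situ, with suppression still measurable, but pigs may differ. Adopt each animal's own value, then verify during steady muscle activity that it produces a reversible contralateral decrease which equally intense off-target sonication does not.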